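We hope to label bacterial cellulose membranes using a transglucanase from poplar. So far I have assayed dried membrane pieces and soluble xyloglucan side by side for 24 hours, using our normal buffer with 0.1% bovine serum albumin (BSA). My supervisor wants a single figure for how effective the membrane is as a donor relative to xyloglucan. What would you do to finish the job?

I would first find out whether that figure depends on BSA. At 0.1%, cellulose activity can be heavily underestimated, probably because enzyme adsorbs and reaches few chains. About 3% can give a large gain with little change on soluble donors. That guidance comes from a single enzyme, so establish your own dose.

Assay both donors with 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, holding membrane loading at about 20 µl per 20 mg. A membrane-only gain suggests a surface effect, while gains on both suggest stabilisation.

Next, leave enzyme on membranes overnight in a humid box at each concentration, omitting acceptor. Elute in buffer for about six hours and assay on xyloglucan. Divide by the activity of enzyme processed identically without membrane. If this fraction climbs with BSA, adsorption is supported.

Give your supervisor the ratio at the lowest concentration producing near-maximal membrane activity. State that concentration, the temperature and any alkali treatment, since each can shift the answer. Even this ratio will not establish intrinsic specificity.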